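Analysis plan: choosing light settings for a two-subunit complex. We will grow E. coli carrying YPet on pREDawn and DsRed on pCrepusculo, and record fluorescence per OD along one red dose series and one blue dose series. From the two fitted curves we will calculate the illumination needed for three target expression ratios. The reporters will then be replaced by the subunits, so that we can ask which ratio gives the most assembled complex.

Separate curves would misstate the ratios. In strain CmpX13, this pair gives less DsRed without red light than with it, despite having no designed link. Whether pREDawn's cI repressor or its expression load is responsible remains unsettled. We will therefore substitute inverter-free pREDusk and keep blue moderate, allowing for red switching expression off and a maximum about sevenfold lower. Before fitting, we will measure both reporters across crossed red and blue intensities, from zero to our working maxima. We will retain pREDawn only if its output is essential and triplicate grids show each reporter following its own color alone.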